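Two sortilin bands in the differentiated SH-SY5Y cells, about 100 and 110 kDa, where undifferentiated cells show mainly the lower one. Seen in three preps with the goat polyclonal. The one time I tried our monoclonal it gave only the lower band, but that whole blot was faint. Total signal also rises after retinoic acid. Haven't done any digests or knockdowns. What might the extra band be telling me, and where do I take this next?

My best bet is differently glycosylated sortilin after differentiation. Next is prosortilin, which retains a roughly 5 kDa propeptide and could accumulate as expression rises, followed by polyclonal cross-reactivity. The faint monoclonal blot can't exclude any of these.

- Start with PNGase F and Endo H digests of both lysates. If the bands merge after PNGase F, the difference is N-glycans. An Endo H-sensitive band suggests an immature form.
- If a gap remains, probe with a propeptide-specific antibody to test for prosortilin.
- Repeat the monoclonal with more lysate and overnight incubation. Detecting both bands supports their being sortilin. Otherwise, use siRNA, since a genuine band should fade.

Use a 7.5% gel, and include an undifferentiated lane loaded to match total sortilin signal, in case the upper band was always there below detection.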